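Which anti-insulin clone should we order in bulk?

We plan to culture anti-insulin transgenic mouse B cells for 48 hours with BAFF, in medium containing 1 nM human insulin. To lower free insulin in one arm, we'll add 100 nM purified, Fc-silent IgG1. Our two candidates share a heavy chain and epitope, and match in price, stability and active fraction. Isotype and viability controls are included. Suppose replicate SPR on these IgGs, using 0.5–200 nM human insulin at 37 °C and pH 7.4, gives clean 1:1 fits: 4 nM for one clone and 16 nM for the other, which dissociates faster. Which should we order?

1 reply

What matters to your cells is how much insulin stays free, so start by converting the affinities. At 100 nM IgG you have about 200 nM binding sites against 1 nM insulin, leaving nearly all sites empty. The 4 nM clone should leave about 20 pM free and the 16 nM clone about 75 pM. Both capture over 90%, but the remainder still differs almost fourfold. Your cells might respond little to either level, though that would only make the clones tie.

Could the SPR ranking be misleading? Insulin self-associates, and oligomers could bind a bivalent IgG with extra avidity, but at 0.5–200 nM it is overwhelmingly monomeric, as it will be in culture. Your series brackets both constants, the fits are clean, and you measured the actual IgGs with the right insulin at culture temperature and pH. Those numbers should transfer well.

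The faster dissociation doesn't create a hidden advantage either. Over 48 hours, binding should have ample time to equilibrate, and released insulin meets a large excess of empty antibody. As cells consume free hormone, the bound pool will replenish it, but toward the level set by affinity, which is lower with the tighter clone.

The possibility most specific to your system is that the B cell receptor recognizes insulin while it is antibody-bound, allowing an IgG carrying two insulins to crosslink receptors. However, only about one site in two hundred is occupied, so doubly loaded IgG amounts to just a few picomolar with either candidate. Because they share an epitope, they should also expose the same face of insulin, and the silent Fc removes inhibitory Fc receptor engagement for both. None of that favors the weaker binder.

Order the 4 nM clone. With price, stability and active fraction matched, I'm very confident it is the better choice for lowering free insulin, and you can run the culture as planned.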